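How much of a fitted number is really something I assumed?

I've been reading about dyes that report cell voltage. Their calibration voltages are often calculated from assumed ion permeabilities. Overstate those for sodium and chloride, and the voltage axis contracts, making the dye look more responsive than it is.

Electron hopping rates, extracted from spectra, seem similar. Holding the line width at a value taken from a single-site molecule overlooks averaging by the hops, probably explaining poor fits and perhaps exaggerating rates. Each time, the measured quantity pays for the assumed one.

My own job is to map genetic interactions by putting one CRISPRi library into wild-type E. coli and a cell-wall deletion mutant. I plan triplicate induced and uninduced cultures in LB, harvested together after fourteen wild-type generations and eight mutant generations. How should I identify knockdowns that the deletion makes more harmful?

If I divide by generations, I am assuming my axis just as the dye users do, and the genetic interactions will pay. Should depletion saturate, perhaps through escapers, harmful knockdowns will look worse in the mutant, and I'll report false partners. A lag could instead hide real ones.

I have no independent calibration, so I must rely on most guides behaving alike in both backgrounds, which could erase a real global difference. First I'll plot wild-type against mutant log2 fold changes, looking for a straight line of slope 1.75. Failing that, I'll add each culture's generations to its guides' log2 fold changes to get strain doublings. I'll align all six induced samples with cyclic LOESS, convert back to counts at the original read totals, and then test genotype against induction, leaving uninduced counts untouched.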